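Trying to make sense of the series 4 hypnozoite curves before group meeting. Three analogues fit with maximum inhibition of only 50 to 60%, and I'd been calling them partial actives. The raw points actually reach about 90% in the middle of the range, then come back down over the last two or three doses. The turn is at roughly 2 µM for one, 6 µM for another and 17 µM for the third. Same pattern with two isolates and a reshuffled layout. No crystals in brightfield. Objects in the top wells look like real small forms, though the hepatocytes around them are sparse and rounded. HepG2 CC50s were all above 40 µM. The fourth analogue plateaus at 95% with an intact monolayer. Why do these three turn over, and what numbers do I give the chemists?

The turnover most likely reflects hepatocyte toxicity, given the sparse, rounded monolayers. Damaged hypnozoites stay countable until cleared, and clearance seems to need healthy cells, so counts rebound at toxic doses. That mechanism is unproven, and sick cells may also stop activating the compounds. HepG2 predicts primary hepatocyte toxicity poorly, partly because it has little CYP activity.

Drop the partial active label. Exclude doses showing both host damage and rebound, which drag down the fitted maximum and distort the EC50, then refit. Give the chemists each EC50, about 90% maximum observed inhibition, and turnover at roughly 2, 6 and 17 µM, showing excluded points. Mark EC50s provisional where no plateau remains. The fourth, at 95% with healthy cells, looks best.

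Before the meeting, plot nuclei from the existing images against dose. A fall at each turn supports this explanation. Report each CC20 (the concentration causing 20% nuclei loss, or a bound if never reached), and call an analogue selective only if it inhibits reproducibly without nuclei loss. If counts hold, check dispensing and segmentation, then albumin or ATP next run.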